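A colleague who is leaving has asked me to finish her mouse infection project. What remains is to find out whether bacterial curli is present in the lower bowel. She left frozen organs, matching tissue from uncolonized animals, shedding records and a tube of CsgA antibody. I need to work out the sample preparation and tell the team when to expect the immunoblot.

I'll tell them a week, because preparation alone takes just over three days. Borrowing the single acid step from culture protocols would be quicker, but fibers in bowel tissue can resist it and sit in the loading well. An empty monomer position would then tell me little.

Starting from 50 mg of cryoground cecum or colon, I'll boil for ten minutes in 500 µL SDS sample buffer, collect the insoluble fraction at 25,000 × g and wash it with water twice.

Then comes the part I mustn't shorten. On three consecutive days, I'll add 500 µL fresh 90% formic acid in the hood, freeze for one hour at −80°C and run our acid-rated lyophilizer for 24 hours.

The final residue goes into 50 µL sample buffer, and 20 µL of cleared, unboiled extract goes directly onto the gel. My membrane must cover the wells as well as the monomer (15–17 kDa) and dimer positions. Well-only signal means more rounds. Her uncolonized tissue will show background, and her shedding records will flag negatives that might reflect too few bacteria.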